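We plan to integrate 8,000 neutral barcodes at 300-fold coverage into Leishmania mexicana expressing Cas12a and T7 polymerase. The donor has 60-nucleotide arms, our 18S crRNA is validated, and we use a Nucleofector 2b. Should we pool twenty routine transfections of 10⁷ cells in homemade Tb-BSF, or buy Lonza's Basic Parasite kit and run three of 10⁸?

Your short arms shouldn't matter, since you are cutting the site. What matters is that you are scaling up a method that normally needs only a few successes. Yield is input multiplied by success rate, so a rate that is ample for one product can leave a large collection badly short.

Even with cutting, Tb-BSF gives about one transfectant per 1,400–2,000 cells. Twenty cuvettes would supply roughly 15 per barcode, where you want 300.

Buy the kit. On the same instrument and program it adds about 20-fold, for unknown reasons, reaching one per 70–100 cells. Resuspend 10⁸ cells in 100 µL of kit reagent, add 10 µg each of linearized donor and crRNA template in 20 µL of water, and pulse once with X-001 in the kit's cuvette. Three should cover your 2.4 million transfectants, but the figures come from one laboratory, so check a pilot cuvette by limiting dilution first.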